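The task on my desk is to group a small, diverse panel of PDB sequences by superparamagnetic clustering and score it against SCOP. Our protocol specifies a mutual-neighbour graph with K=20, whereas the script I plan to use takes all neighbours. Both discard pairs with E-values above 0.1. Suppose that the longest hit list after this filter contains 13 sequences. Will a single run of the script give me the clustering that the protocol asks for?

My concern with lifting a neighbour limit would be the extra edges. Across PDB at large, going from K=20 to all neighbours buys little coverage and adds many errors, chiefly among sequences that had clusters beforehand. If I were enlarging the graph to reach more sequences, I would increase K gradually and freeze assignments along the way.

But my longest hit list has 13 entries. Every hit that survives the filter is already within its sequence's nearest 20, so the limit excludes nothing. The mutual graph at K=20 and the graph with all neighbours have the same edges and the same distances.

The algorithm therefore receives identical input under either setting. Two runs might differ slightly through random spin updates, just as two runs at K=20 might, but the neighbour setting cannot cause a difference. Editing the script would gain me nothing.

I'll run it once with all neighbours, score the clusters against SCOP as usual, and note in the methods that the graph equals the one at K=20.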